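This guidance is for choosing section spacing when tracing myelinated axons through serial light micrographs with a region-growing tool that passes each seed to the next image and stops for help when it fails.

Skipping sections looks economical, but it increases total corrections in rigidly aligned images of rat cutaneous nerve at 2.6 pixels/µm, where most axons have inner diameters under about 4 µm. Stops per image rise faster than the number of images falls. Compared with tracing every 0.8 µm section, expect total stops over the same length to rise by about a third at 1.6 µm spacing and by nearly half at 2.4 µm. Small axons cause most stops and suffer most from wider spacing.

The probable reason is that an axon's profile shifts or changes shape more across a wider gap, making the carried seed more likely to miss a small interior. Coarse pixels may also contribute to the trouble with small axons, although their physical size alone could explain it.

Measure inner areas on one section, excluding myelin, and convert them to diameters with d = 2√(area/π). A diameter of 4 µm corresponds to 12.57 µm² and is a rough marker on a continuous trend. If most axons fall below it, trace every section at 0.8 µm. Even then, budget for about one stop per axon every twenty images. Stop counts miss silent errors, so also inspect traces for jumps between axons and for pale gaps between sheaths mistaken for axons.

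For small axons in other nerves, or with higher resolution, non-rigid alignment or another tracker, use every section if the images are already available. Where that would take substantial extra imaging, or the axons are mostly large, first trace the same representative axons through about 25 µm using every section, every second and every third. Compare total stops, identity swaps and working time, including imaging, and choose the least laborious spacing that preserves the paths.

Skipping can still be reasonable. Axons above about 4 µm are less affected, and a spacing of 1.6 µm halves the number of images, which can be worth the extra corrections when imaging dominates the cost. Otherwise, for mostly small axons, trace every 0.8 µm section by default.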